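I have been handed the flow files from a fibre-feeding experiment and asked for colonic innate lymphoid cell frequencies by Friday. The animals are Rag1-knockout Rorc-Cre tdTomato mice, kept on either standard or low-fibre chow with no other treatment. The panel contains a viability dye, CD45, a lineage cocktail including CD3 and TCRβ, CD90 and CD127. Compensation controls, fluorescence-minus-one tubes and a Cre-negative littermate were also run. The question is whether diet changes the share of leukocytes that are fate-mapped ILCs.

My first thought is that this panel has no CD5. In mice with T cells, that would worry me. αβ T cells carry the Rorc fate label, and those with little surface CD3 and receptor can slip through and make up around half or more of the supposed ILCs. For those animals, I would want CD5 in a separate channel and would keep only the negative cells.

These mice lack RAG1, however. They cannot rearrange antigen receptor genes and have no mature T cells, and they were given nothing but their diets. There is no T cell population to leak into my gate. CD5 exclusion is unnecessary, so I can use the files as they are.

I will work through them in the usual order.

1. I will check compensation and confirm that acquisition was stable for each sample.
2. I will remove debris, doublets and dead cells, then select CD45-positive events.
3. I will take the lineage-negative cells, using the matching fluorescence-minus-one tube to guide the boundary.
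4. I will set the tdTomato threshold against the Cre-negative littermate and keep the positive cells.
5. I will look at CD90 and CD127 to describe the population, applying the same gating rules to both diets.
6. For each mouse, I will divide the events in the final gate by live, single CD45-positive events and multiply by 100. No correction factor is needed.
7. I will compare the diets with the mouse as the unit of replication and show representative gates.

I still need to word the result properly. The reporter records past as well as present RORγt expression, so I will call these cells Rorc fate-mapped ILCs. Counting current ILC3s would take a RORγt stain, but that was not the request. I can start this afternoon without asking for new samples.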